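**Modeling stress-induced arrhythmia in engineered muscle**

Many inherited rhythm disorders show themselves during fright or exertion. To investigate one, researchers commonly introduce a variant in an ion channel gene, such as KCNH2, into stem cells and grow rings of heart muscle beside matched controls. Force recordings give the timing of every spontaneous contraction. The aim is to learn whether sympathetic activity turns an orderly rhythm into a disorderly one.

When the gene also functions in neurons, the model needs nerves bearing the variant. KCNH2 variants can heighten sympathetic excitability, and a dissolved agonist reproduces neither this nor local transmitter and co-transmitter release. Isoprenaline can therefore smooth the rhythm of tissue that its own nerves would disrupt.

**Preparation takes about twelve weeks.** Suspend 250,000 iPSCs in 50 µL of 1 mg/mL collagen. Feed with Neurobasal-A containing B27, N2 and ascorbate, supplemented as follows.

| Days | Addition |
|---|---|
| 0–5 | 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021, 10 µM DAPT |
| 3–10 | 100 nM retinoic acid |
| 3–15 | 10 ng/mL BMP4 |
| 10–15 | 10 ng/mL FGF2 |
| 10–28 | 5 ng/mL TGFβ1 |
| 15–28 | 2.5 µM DAPT |

Check for PHOX2B, TH and DBH. On day 40, lodge each organoid between the arms of a four-week ring of 80% cardiomyocytes and 20% fibroblasts. Maintain for six weeks in equal volumes of neural and cardiac media. Build wholly control tissues, wholly mutant tissues, and hybrids of control muscle with mutant neurons, which isolate the neuronal effect.

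**The challenge must act through the nerves.** Record resting activity with calcium titrated to half-maximal contraction. Apply 100 nM atropine, since cholinergic neurons are also present, and then 30 µM nicotine. Use the first 30 seconds, because the effect can pass quickly. Compare the standard deviation of interbeat intervals against baseline and between genotypes, inspecting for extra beats. Test 1 µM isoprenaline separately.

**Controls determine the interpretation.** Coupled control tissues speed up by somewhat less than half, and propranolol reverses this. Allow for roughly a third failing to respond, and report them. Expose neuron-free mutant rings to nicotine, and confirm afterdepolarizations by voltage recording. Try 1 µM propranolol beforehand, remembering that neuronal triggering can withstand it. Try 50 µM mexiletine before repeat nicotine, with an untreated repeat to reveal desensitization. This dose is above clinical levels and affects both cell types.

Support comes from few variants in one genetic background, and the responsible transmitter remains uncertain.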